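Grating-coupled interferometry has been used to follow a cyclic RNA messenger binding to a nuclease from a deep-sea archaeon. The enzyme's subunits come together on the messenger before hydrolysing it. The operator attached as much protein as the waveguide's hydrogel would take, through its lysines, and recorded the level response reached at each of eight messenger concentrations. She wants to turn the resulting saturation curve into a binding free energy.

A level response means that arrivals balance losses. Let θ be occupancy, C the messenger concentration and f the share of bound messenger within active assemblies. Assuming rapid product release,

kon × C × (1 − θ) ≈ koff × θ + f × kcat × θ.

Solving gives θ ≈ C/(C + K), where K = (koff + f × kcat)/kon.

The curve's midpoint therefore describes a steady state that includes hydrolysis. It approaches the true KD only when f × kcat is much smaller than koff. A packed hydrogel favours assembly and raises f, whatever optics read it. Since ΔG° = RT ln(KD/1 M), each tenfold inflation hides about 6 kJ/mol of binding energy at room temperature.

She should therefore make about six surfaces, halving the coupling concentration each time, and find where K stops falling. That value belongs in the formula. Because surface hydrolysis is only inferred, she should also run a hydrolysis-resistant analogue throughout, expecting a constant midpoint near that limit. If the signal vanishes while K is still dropping, her lowest reliable K is an upper bound on KD.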